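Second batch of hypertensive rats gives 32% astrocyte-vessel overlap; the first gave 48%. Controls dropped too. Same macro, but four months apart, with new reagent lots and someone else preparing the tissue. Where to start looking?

Start with tissue preparation and staining, since a drop in controls points to a batch effect. Compare raw images from both batches at identical display settings, and check astrocyte area, vessel area and thresholds separately. Usually one mask has changed, most likely because fine astrocyte processes have become dimmer.

My first suspect is fixation, so compare what each person actually did, including perfusion quality, PFA age and post-fixation time. Next come antibody lots, then microscope drift. To separate them, stain spare control sections from both batches side by side, with old and new lots if any remain, and image them in one session.

If the difference follows the tissue, preparation is responsible. Citrate retrieval at pH 6, around 80 °C for 30 minutes, may help overfixed sections, but apply it to both batches. If it follows the lot, titrate the new antibody at half, the same and double the concentration. If everything now matches, suspect the earlier staining run or imaging, and check the metadata for laser power, gain, pinhole and pixel size.

If your vessel marker is collagen IV, add an endothelial label such as RECA-1 to check its continuity. In perfusion-fixed rat brain it can miss the most heavily GFAP-wrapped segments, even after pepsin, which lowers overlap and may not affect batches or groups equally.

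Ideally, restain and image everything together. Failing that, compare hypertensive rats with their own batch's controls and include batch in the model, rather than tuning thresholds until the numbers agree. The group difference may well survive. Keep reference sections in cryoprotectant for every future run.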